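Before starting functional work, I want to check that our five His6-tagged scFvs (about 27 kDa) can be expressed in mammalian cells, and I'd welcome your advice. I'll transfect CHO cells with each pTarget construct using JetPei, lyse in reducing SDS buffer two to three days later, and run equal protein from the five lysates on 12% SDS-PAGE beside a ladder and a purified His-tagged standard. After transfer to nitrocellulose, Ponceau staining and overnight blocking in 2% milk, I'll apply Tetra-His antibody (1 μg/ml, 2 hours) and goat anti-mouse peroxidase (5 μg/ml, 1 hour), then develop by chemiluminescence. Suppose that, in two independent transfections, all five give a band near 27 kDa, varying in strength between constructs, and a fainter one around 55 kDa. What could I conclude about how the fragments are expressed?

The two bands carry different weights of evidence. The 27 kDa band has the predicted size and varies between constructs at equal loading. A host protein should be about equally strong in every lane, so it is an unlikely explanation for that pattern, although it could contribute to the weakest signal.

The 55 kDa band invites interpretation as a dimer, since it is twice the size and scFvs can pair. However, reducing SDS buffer should separate both domain-swapped and disulfide-linked dimers. Resistant aggregates or reoxidation remain possible, but anti-His antibodies also recognise histidine-rich mammalian proteins, and 5 µg/ml of secondary is high enough to encourage faint background bands by chemiluminescence. Every lysate contains the same CHO proteins, and none lacks an scFv. Neither the purified standard nor a repeat transfection can therefore distinguish a host band from a product. Constant intensity across lanes would favour background, whereas intensity tracking the 27 kDa band would favour an scFv species.

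SDS also extracts aggregated protein, so a strong band need not represent soluble, folded material. This matters particularly for cytosolic scFvs, whose disulfides form poorly.

The supported conclusion is that all five fragments are very probably expressed at full length and accumulate to different levels, subject to transfection efficiency. Dimerisation cannot be concluded, and the 55 kDa band is more likely CHO background. An empty-pTarget lysate on the same blot would settle its origin, and a secondary-only strip would identify the responsible antibody. Comparing soluble and pellet fractions after mild lysis is advisable before functional work.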